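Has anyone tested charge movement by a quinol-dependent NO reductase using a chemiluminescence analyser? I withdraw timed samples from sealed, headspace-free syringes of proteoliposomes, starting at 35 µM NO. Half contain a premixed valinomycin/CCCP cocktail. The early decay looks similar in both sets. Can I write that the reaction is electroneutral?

Not yet. Your cocktail could be speeding the enzyme by uncoupling while its valinomycin slows it directly. Compare each ingredient and the mixture with solvent using detergent-solubilised protein, which cannot build a gradient. Then fill new syringes, uncoupling solely with a protonophore that left that activity intact. Try 10 µM CCCP.

Also keep sampling until the NO runs out, since 35 µM can inhibit the uncoupled set preferentially. Divide uncoupled by coupled rates where each curve crosses the same low concentration, say 7 µM. If that still gives 1, measure membrane potential directly.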